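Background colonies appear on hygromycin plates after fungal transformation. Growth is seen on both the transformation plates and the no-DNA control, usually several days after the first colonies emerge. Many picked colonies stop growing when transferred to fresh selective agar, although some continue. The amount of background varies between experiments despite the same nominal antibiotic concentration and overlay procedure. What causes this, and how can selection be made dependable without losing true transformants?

The likeliest cause is marginal selection, which lets untransformed cells grow through late. Growth without DNA shows that the background comes from the host or plates.

- The effective dose may vary. Hygromycin is less active in salty or acidic media, so fix the pH and use sorbitol or sucrose as the stabilizer. Add drug below about 55 °C, use fresh plates, and measure both layers, since a drug-free base dilutes the overlay.
- Too much biomass can shelter survivors. Plate a consistent protoplast number and filter out hyphal fragments.
- Resistant mutants or contaminants are less likely, but suspect them if no-DNA colonies keep growing after transfer.

To distinguish these, plate untransformed protoplasts at two densities with 0, 50, 100, 200 and 400 µg/mL, calculated over the total agar volume, using your actual overlay procedure. Choose the lowest dose that stays clean for your full incubation, and confirm that a known transformant grows.

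Protect real transformants by allowing overnight regeneration before overlaying. Pick colonies as they emerge, transfer hyphal tips to selective agar twice, then isolate single spores and confirm by PCR. Some that stop growing will be unstable transformants or heterokaryons, so keep a nonselective copy of valuable candidates.

If no dose separates host from transformant, try a fresh drug lot, then switch to nourseothricin or an auxotrophic marker.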